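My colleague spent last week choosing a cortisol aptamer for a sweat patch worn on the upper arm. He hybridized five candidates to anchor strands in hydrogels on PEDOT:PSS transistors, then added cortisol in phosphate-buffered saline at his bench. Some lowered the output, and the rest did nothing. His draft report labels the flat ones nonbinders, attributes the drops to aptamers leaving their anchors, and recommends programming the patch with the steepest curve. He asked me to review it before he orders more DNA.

Traces like these arise because tethered DNA acts as a charged capacitor. Its capacitance is C = εA/t, for permittivity ε, area A and thickness t, and its charge Q offsets the gate voltage by roughly Q/C. Cortisol adds no charge, but binding can thin the layer, lowering the output, or thicken it, raising the output. No strand has to leave its anchor, and an aptamer that already has its binding shape can capture cortisol without any signal.

My main objection is that skin is warmer than his bench. Warming changes the unbound conformations, so his flat candidates might work on an arm, while his favorite might go quiet or report a rise in cortisol as a fall. A fresh baseline on the wearer would repair none of this. I recommended the following work.

First, he should retest all five at 18, 21, 25, 30, 35 and 37 °C and at the temperature measured under the patch, using artificial sweat. Each run needs a steady baseline followed by increasing doses, about 15 minutes apart, in triplicate and with a nonbinding strand. Amplitudes should be compared on the same device.

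Second, he should fit each signed response S against concentration c as S = Smax·c/(K + c), leaving the sign of Smax free. A solution affinity cannot replace the fitted K.

Third, he should keep any reproducible, dose-dependent candidate, dropping only those silent throughout the wearable range. The final choice should have no silent window near skin temperature. The patch can then compute c = K·S/(Smax − S) below saturation, using constants measured under wearing conditions.

Finally, nonfaradaic impedance should show capacitance rising wherever output falls, and the converse. Before calling anything a nonbinder, he needs titration calorimetry at several temperatures. Binding with a nearly constant enthalpy would suggest little shape change.

Reversal is documented only narrowly, in saline on one platform, so his own measurements must settle what happens in sweat.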